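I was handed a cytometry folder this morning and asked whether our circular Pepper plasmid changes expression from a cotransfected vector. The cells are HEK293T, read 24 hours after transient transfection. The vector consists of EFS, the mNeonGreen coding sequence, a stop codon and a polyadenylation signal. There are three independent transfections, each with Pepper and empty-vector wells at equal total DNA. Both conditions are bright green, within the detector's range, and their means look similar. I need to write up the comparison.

Does the bright empty-vector sample need fixing? It would if this were a tDeg reporter. Such a protein depends on continual destruction to remain dark, and EFS can apparently supply it faster than these cells remove it. I would then try UbC and miniCMV before interpreting a small Pepper response.

But this coding sequence ends with mNeonGreen and a stop codon. There is no degron, so there is no dark state to lose and nothing for Pepper to rescue. Both samples ought to glow. Changing promoters would just take me away from the vector I was asked about.

I will do the ordinary analysis. I will gate live single cells identically, subtract any available untransfected background consistently, and divide the Pepper mean by the empty-vector mean within each transfection. Then I will summarize the three log ratios with a confidence interval and convert back to fold change. If the estimate is near one, I will report no detectable effect on expression, with the interval showing how large a change could have been missed. EFS stays.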